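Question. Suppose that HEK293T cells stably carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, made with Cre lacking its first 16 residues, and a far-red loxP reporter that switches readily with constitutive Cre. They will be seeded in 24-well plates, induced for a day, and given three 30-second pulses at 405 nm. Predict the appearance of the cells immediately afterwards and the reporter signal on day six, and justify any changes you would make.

Model answer. A faulty reporter is the usual worry, but this one responds to constitutive Cre.

More important is that activation demands two separate events in one molecule. If each occurs independently with probability p, only p² of the molecules complete both. For illustration, when half of the sites open, just a quarter of the molecules are released, although plenty have visibly responded.

Each PhoCl here connects Cre to an ERT2 that can hold it in the cytoplasm. Expect green-to-red conversion immediately, but little or no light-induced reporter switching on day six. An observer might wrongly decide that PhoCl cannot control Cre at all. The multiplication is a plausible cause, but it does not itself predict a complete failure, and the truncated Cre may be responsible instead.

The redesign should therefore address both possibilities. Restore full-length Cre, leave its N-terminus free, and follow it with one PhoCl and two ERT2 domains separated by a flexible linker of about seven residues. Both anchors then depart with one cleavage. Since this protein still leaks, keep its expression low and brief: titrate doxycycline from about 2-10 nM for 24 hours, wash it out, and illuminate promptly. On day six, subtract the untreated recombined fraction from both the doubly treated and the doxycycline-only fractions, and divide the first by the second. Select the best ratio that provides enough switched cells.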